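Pore mutants of ORAI channels are meant to stop calcium from entering cells. They flatten the standard entry assay, yet stimulated cells keep producing calcium spikes, probably fed by an undetected influx. Deleting all three channel types soon stops the spiking.

Similarly, mutating the site where the protein GDF15 is cut should prevent its maturation. One intestinal cell line releases mature-sized protein anyway, possibly by using a second site. The mechanisms differ, but each intervention leaves some of what it supposedly abolishes.

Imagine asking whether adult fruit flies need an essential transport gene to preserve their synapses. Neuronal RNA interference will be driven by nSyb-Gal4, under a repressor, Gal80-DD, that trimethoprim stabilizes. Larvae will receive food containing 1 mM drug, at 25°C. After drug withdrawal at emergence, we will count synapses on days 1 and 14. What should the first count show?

That count assumes that suppression equals absence, although surviving activity can shift a baseline considerably. Like the hidden influx or the continued cutting, interference during development may already have acted. The count could start low, and synapses that never formed could be reported as lost.

Trimethoprim-stabilized Gal80-DD restrains nSyb-Gal4 incompletely at 25°C, and needs help from cooling. Raise the flies at 18°C on food containing 1 mM drug throughout, shifting them to plain food at 25°C as they emerge. Then compare day-1 climbing, and synapses in larvae and new adults, with controls. These can expose a leak that reporter genes and emergence rates miss.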